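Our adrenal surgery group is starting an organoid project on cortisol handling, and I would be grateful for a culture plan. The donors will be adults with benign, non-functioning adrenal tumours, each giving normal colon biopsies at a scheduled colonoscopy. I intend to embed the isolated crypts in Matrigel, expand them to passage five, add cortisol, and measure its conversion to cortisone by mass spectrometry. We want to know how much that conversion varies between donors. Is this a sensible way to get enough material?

Yes, use Matrigel as you intend. Embedding causes trouble when the cells being grown are primary adult human adrenocortical cells, which grow adherently in Matrigel and are mostly lost at passaging. Your donors have adrenal tumours, but your cultures will start from colonic crypts. These contain vigorously dividing epithelial stem cells, and the organoids they form are routinely recovered from Matrigel and passaged for months. Neither weak growth nor poor recovery stands in your way.

1. Collect the biopsies in cold medium and wash them in cold PBS until the liquid is clear.
2. Incubate them in your usual EDTA chelation buffer on ice for 30 to 60 minutes, then pipette firmly to release the crypts.
3. Pellet the crypts gently and resuspend them in ice-cold Matrigel. Plate a few hundred per 50 µL dome in a warmed 24-well plate.
4. Let the domes set at 37°C for about 15 minutes. Cover each with 500 µL of standard human colon organoid medium containing WNT3A, R-spondin, Noggin and EGF, with the usual supplements and inhibitors. Include Y-27632 for the first two days.
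5. Incubate at 37°C in 5% CO2, and replace the medium every two or three days.
6. Every seven to ten days, break up the domes in cold medium, fragment the organoids, and embed them again at a split of about 1:3.
7. At passage five, plate matched wells from each donor and give them all the same cortisol concentration for the same length of time.
8. Collect the medium, add internal standards, and measure cortisol and cortisone. Express the cortisone formed per hour relative to the DNA content of each well.

Book the biopsies, embed the crypts in Matrigel, and compare your donors at passage five.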